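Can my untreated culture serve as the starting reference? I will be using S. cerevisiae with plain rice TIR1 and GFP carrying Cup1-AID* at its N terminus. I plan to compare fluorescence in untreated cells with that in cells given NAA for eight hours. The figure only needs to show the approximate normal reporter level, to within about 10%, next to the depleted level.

Yes, it can. The untreated culture misleads when GFP has a C-terminal degron, because plain TIR1 then removes about 30% without auxin. Skp1-TIR1 avoids that loss, at the cost of slower depletion. Your tag is N-terminal Cup1-AID*, however, and that construct loses only about 5%, which is within your tolerance and leaves little for the fusion to rescue. It can need up to six hours for near-complete depletion, and your eight hours cover that. Keep plain TIR1 and use the untreated culture as your reference.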